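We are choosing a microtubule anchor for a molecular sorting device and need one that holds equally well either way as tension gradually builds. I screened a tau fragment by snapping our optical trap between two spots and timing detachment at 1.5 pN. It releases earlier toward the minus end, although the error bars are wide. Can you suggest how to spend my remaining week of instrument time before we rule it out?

Most people would collect more lifetimes, but that cannot reveal whether snapping the trap creates the difference. Abrupt loading can do so, although the evidence is limited to one dynein fragment.

Spend the week on slow stage sweeps under a fixed trap, loading the same tau preparation from zero at 5–6 pN/s. Calculate each direction's off-rate as measured loading rate times rupture-force density, divided by the fraction still attached. Plot your screening rates alongside. If the bias vanishes under sweeps that resolve a known asymmetric control, record it as protocol dependent and keep tau as a candidate.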